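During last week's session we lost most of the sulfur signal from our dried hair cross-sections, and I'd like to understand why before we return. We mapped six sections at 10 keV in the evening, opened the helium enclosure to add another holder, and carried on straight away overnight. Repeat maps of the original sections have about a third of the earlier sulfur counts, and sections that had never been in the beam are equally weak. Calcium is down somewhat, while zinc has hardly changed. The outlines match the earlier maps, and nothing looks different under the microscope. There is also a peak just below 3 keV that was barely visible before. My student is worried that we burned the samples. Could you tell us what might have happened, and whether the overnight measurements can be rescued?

Air almost certainly got into the enclosure and wasn't flushed out. The new peak is argon from air, at 2.96 keV. Two to three centimetres of air would absorb about two thirds of the sulfur fluorescence, a quarter of the calcium and hardly any zinc. Your student can relax, as burning wouldn't weaken sections that had never been exposed.

Plot argon against time to find the cause. A gradual fall means a slow purge, while a high plateau suggests a bad seal or helium left off.

The overnight data can probably be rescued. Refit with argon included, normalise to incident flux, and use the before and after maps of the original sections to derive a correction for each element. If argon was steady, apply those factors to the new sections. Otherwise, correct each scan or line using argon as a measure of air content. Check that corrected sulfur to zinc ratios match the evening values, ideally on a section left out of the calibration. Sulfur will be noisier, but hair has plenty. Treat any maps you can't correct as qualitative.

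When you return, check the seal and flow after every opening, then wait until argon is back to baseline and sulfur on a reference section is stable. Loading all the holders together will save you a purge.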